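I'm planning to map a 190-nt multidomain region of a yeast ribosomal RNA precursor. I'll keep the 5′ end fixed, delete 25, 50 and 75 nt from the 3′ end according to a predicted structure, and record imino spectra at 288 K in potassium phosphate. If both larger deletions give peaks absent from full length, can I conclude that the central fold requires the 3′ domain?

Best answer: You have a few nested cuts, all keeping the same opposite end. Anything disruptive in the retained portion can be common to them, so two failures needn't be two pieces of evidence. Longer constructs sometimes conceal abilities that short ones display. With the ligase AMFR, an almost complete fusion to a labelling enzyme hardly marks any partners, whereas small fragments do, possibly because they are less obstructed.

In your case, deleting 3′ sequence might strand its 5′ pairing partners, which could then disturb the centre. You would call the domain required when removing those partners might restore the fold. That's a suspicion for your RNA, but for now you could report only that those deletions alter pairing.

Correct folding can come and go along a truncation series, sometimes over one or two terminal nucleotides that structure models give no reason to keep. To check, take 10, 20, 30 and 40 nt off both ends together, continuing towards the centre. Recombine primers so that your failed 3′ ends are paired with shorter 5′ flanks. Score new and missing imino peaks, then scan single nucleotides between neighbours that bracket a change. A fragment lacking the domain, with all core peaks, no extras and a matching NOESY, would show that the core's pairing doesn't need it.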